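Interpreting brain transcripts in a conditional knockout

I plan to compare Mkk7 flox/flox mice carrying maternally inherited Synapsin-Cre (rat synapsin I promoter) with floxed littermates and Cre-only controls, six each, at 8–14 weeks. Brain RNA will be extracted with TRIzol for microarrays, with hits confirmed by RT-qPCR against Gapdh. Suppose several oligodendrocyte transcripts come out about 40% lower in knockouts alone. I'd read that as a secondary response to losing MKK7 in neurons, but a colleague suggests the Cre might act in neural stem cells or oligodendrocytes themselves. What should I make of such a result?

For your colleague's explanation to hold, Cre would have to delete Mkk7 in a substantial share of the oligodendrocyte lineage, since a few stray cells could hardly lower bulk transcripts by 40%. The rat synapsin I promoter drives Cre in differentiated neurons, so widespread deletion in stem cells or oligodendrocytes is unlikely. This driver's main leak is recombination in the male germline, which maternal inheritance avoids, and your Cre-only mice cover effects of the transgene itself. If RT-qPCR confirms the decrease, read it as a secondary response to losing MKK7 in neurons, reflecting either lower expression per oligodendrocyte or fewer oligodendrocytes.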